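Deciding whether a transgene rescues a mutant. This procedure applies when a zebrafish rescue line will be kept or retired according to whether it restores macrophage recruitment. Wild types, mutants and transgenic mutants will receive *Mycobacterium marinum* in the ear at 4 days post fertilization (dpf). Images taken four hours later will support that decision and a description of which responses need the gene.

Most people would trace the otic vesicle and count the macrophages within it. At 4 dpf, however, macrophages gather around the vesicle during the first five hours. An interior count omits them, so a useful rescue line could be discarded. Entry is poorer than at 3 dpf, although the evidence is qualitative and the size and cause of the difference are unknown.

1. Locate the response first. Take confocal stacks of the ear and adjacent tissue in infected and mock-injected wild types, filming from one to five hours after injection. Every later decision depends on counting where the recruits actually are.
2. If many lie outside, try a surrounding band that covers where infected larvae exceed mocks. Fix it before comparing lines, so that the hoped-for rescue cannot influence it.
3. Count the interior and band separately, then add them. This keeps entry distinguishable from arrival nearby.
4. Compare all three genotypes with their own mocks, because some cells are resident and others respond to the needle.
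5. Repeat with other band widths. The summed measure is unvalidated, and a convincing rescue should survive this check.
6. If the answer shifts, inject at 3 dpf and count inside four hours later. That assay can reveal a recruitment defect.
7. Before describing the gene as infection-specific, compare macrophage numbers and test an unrelated attractant such as leukotriene B4. Normal results argue only against a cell shortage or a general inability to migrate.
8. Also amputate the tail fins of uninfected mutants and wild types at 3 dpf, and count recruits after four hours. Injury assays can disagree: *cxcr3.2* mutants show no detectable defect towards copper sulphate injury, yet recruit fewer macrophages to an amputated tail.

Keep the line if rescue holds across widths or at 3 dpf, and restrict specificity claims to the stimuli tested.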